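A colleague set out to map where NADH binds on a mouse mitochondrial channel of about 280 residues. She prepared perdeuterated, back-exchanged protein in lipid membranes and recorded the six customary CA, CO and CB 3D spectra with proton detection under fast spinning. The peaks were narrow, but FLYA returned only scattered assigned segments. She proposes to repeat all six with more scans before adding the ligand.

More scans will help little if the peaks are already clear. The probable obstacle is ambiguity: these spectra associate carbons only through an amide, and a chain this long has many overlapping amides and similar carbon shifts. Good data can leave three quarters of it unassigned.

Her schedule needed one additional linking pair from the beginning, and the new time should go there. She should run short sensitivity tests and, if feasible, acquire 4D (H)COCANH and (H)(CO)CACONH. Together they let her match a residue's CA and CO as a unit between successive amides. She could instead acquire 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH to read the nitrogen shift on either side of each amide. She should define both chosen experiments in FLYA and include all six existing lists.

Coverage could roughly double, although experience behind that figure is limited. Leaving out lists in turn will show whether it has plateaued. At that point, checking each segment and extending manually should repay her better than further spectra. Neither pair will restore signals lost through motion or incomplete back-exchange.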